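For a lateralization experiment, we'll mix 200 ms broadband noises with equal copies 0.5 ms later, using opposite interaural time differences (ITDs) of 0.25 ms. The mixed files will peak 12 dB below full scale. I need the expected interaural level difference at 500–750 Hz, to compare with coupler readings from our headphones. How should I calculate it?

Clipping is the common concern when adding copies, but your headroom rules it out in the files.

Reducing a fluctuating broadband sound to one averaged band causes trouble when the number stands in for a receiver that combines information differently. Listeners follow the lag when level differences agree across frequency, but yours alternate, so they will mostly hear the lead, plausibly by emphasizing ITDs during envelope rises.

Your comparison, though, is with a coupler, whose reading is the same wherever anyone hears the sound. Ordinary long-term spectra are the right tool.

With f in kHz, use gains of 2|cos(0.75πf)| for the lead-side channel and 2|cos(0.25πf)| for the other. Multiply the noise's power spectrum by each squared gain, integrate over 0.5–0.75 kHz, and take ten times the base-ten logarithm of the ratio. Compare that directly with the coupler readings, expecting the lag-side channel to be stronger.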